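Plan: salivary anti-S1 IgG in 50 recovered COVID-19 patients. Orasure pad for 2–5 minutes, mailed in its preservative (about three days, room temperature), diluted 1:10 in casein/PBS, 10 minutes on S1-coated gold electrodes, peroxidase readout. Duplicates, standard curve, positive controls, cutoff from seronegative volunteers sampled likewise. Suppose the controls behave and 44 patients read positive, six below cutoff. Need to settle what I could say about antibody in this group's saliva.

I could say that 44 of 50 recovered patients, or 88%, had detectable anti-S1 IgG in their oral fluid, with a 95% confidence interval of roughly 76–94%. Salivary antibody was therefore present in the large majority of this group at the time of sampling.

The cutoff comes from seronegative volunteers sampled the same way, so it already accounts for background from the pad, preservative and oral fluid. The standards and positive controls show that the electrodes and readout worked.

Could three days in the mail have destroyed enough antibody to create the six negatives? That would take substantial proteolysis or microbial growth. IgG is a sturdy protein, and the preservative is designed to keep oral antibodies testable during ambient shipping for a few weeks. Three days is comfortably within that window, and degradation would not account for the 44 positives. Transit gives me no reason to adjust the figure or change the collection plan.

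The six should be recorded as below the assay cutoff, which does not mean they never made antibody. Oral IgG mostly leaks in from blood at the gums and is far more dilute than in serum, so a modest or waning response can fall below detection.

I will report the 88% with its interval, and plot each patient's level from the standard curve against the volunteers' values and the cutoff.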